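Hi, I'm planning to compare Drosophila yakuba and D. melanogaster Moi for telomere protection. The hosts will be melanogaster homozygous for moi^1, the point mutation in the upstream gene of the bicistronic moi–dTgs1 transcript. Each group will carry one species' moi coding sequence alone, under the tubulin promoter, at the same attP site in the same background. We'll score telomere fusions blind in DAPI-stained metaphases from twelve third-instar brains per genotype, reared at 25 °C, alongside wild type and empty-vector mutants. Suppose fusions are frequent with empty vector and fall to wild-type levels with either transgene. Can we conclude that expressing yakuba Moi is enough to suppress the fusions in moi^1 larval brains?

The main thing to consider is the bicistronic transcript, because a lesion in moi could conceivably disturb dTgs1 as well and make the cause of the fusions ambiguous. Your constructs supply only the moi coding sequence, however, and any effect on dTgs1 is shared by the empty-vector mutants. Such a defect could complicate a failed rescue, but it would not explain away the successful one you describe.

Residual melanogaster protein is another possibility, since a point mutant may still make Moi and heterozygous mothers may contribute some. Again, the empty-vector larvae have the same supply and still show frequent fusions. Likewise, the tubulin promoter may produce enough protein to mask a modest weakness in the yakuba version. These points would matter if you claimed that it works in the complete absence of melanogaster Moi, or equally well at native levels, but your claim is only that expressing it suppresses fusions in this mutant.

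That leaves a spurious difference between groups. The common attP site and background account for position and strain effects, the rearing temperature is shared, and blind scoring guards against observer bias. Telomere fusions are directly visible in DAPI-stained metaphases, and twelve brains per genotype is ample for a fall from frequent fusions to the near-zero wild-type level, even with the brain as the unit of replication. The melanogaster transgene also shows what full rescue looks like in the same system.

I see no appreciable risk of that result misleading you, so go ahead as planned. You could conclude that tubulin-driven yakuba Moi is sufficient to suppress telomere fusions in moi^1 larval brains.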